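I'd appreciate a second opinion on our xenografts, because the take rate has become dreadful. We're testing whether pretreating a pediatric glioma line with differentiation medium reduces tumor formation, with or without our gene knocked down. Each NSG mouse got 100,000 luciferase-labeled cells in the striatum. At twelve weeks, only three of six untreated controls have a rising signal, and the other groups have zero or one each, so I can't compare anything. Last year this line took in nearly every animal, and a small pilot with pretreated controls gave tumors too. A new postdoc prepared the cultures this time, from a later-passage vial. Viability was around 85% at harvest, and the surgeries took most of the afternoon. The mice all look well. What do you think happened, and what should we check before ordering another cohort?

My best bet is that the cells lost viability while waiting for surgery. Starting at 85% is acceptable, but hours in suspension can sharply reduce the effective dose. Next comes reduced tumorigenicity from the later passage or changed handling, followed by mycoplasma, then injection problems such as settling or reflux. With controls this weak, you can't interpret the treated groups.

First, plot take against injection order. Late failures implicate holding time, and if controls went first, treatment is confounded too. Compare the postdoc's preparation with last year's, particularly sphere size, dissociation and growth factors.

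Keep the mice another four to eight weeks if your protocol allows, reimage with fresh luciferin, and stain some signal-negative brains for human nuclear antigen. Tumors without signal would indicate reporter loss.

Meanwhile, compare early and late vials for mycoplasma, STR identity, luciferase output and sphere formation. Run a mock surgery afternoon, measuring viability and plating spheres at zero, two and four hours.

Before a full cohort, pilot early-passage cells in about five mice. Prepare fresh batches for injection within an hour, mix before loading, inject slowly and wait a few minutes before withdrawing. If take remains poor, try 200,000 to 300,000 cells. Once it recovers, use eight to ten mice per group in randomized surgical order.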